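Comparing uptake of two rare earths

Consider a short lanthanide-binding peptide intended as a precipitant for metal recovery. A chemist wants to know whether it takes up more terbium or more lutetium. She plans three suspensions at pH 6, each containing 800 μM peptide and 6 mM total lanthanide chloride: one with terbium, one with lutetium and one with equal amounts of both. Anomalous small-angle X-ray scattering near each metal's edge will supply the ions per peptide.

An uptake comparison is only as sound as the counts behind it. For terbium alone, treating these aggregates as homogeneous spheres inflates the count about tenfold, even after a salt blank is subtracted. The measurement locates metal without distinguishing binding, and the model attributes everything it locates to peptide.

What produces the excess? Accumulation of free salt within the aggregates is the likely cause. Another possibility is a mistaken peptide content, arising from contrast or hydration errors that an additional phase would absorb. The choice of procedure is the same in both cases.

Describe each particle as peptide–lanthanide complex, separate lanthanide chloride and water. Fit the resonant, cross and nonresonant terms in a single refinement, allowing the complex's stoichiometry, both solute densities and volume fractions, particle concentration and size distribution to vary. This works for either metal and for their mixtures, although agreement with chemical analysis of washed aggregates is established only for mixtures. Leave the salt phase's ions out of every count, and compare terbium with lutetium using the model's peptide-phase estimates.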